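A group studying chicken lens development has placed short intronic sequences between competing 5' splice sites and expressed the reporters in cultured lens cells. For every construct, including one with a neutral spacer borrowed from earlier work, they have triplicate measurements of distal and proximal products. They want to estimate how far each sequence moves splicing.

Take the baseline from six to nine unrelated, length-matched controls, screened against conserved intronic motifs as well as exonic ones. To see why, write distal / (distal + proximal) as B + e, the reporter's baseline plus the insert's effect. Subtracting the spacer gives e(candidate) − e(spacer), so equal suppressors yield zero, however many replicates are run. Exonic screening cannot ensure that e(spacer) is zero, because intronic elements can suppress the proximal site.

Subtracting the panel average instead gives e(candidate) − mean e(controls). Screening reduces recognizable activity, averaging dilutes individual unrecognized effects, and the controls' spread shows the uncertainty left in these cells.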